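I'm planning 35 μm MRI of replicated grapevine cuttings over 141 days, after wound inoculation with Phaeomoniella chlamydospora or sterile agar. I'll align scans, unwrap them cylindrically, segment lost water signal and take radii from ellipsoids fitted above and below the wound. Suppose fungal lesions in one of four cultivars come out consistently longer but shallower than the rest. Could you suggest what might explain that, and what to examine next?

Your scans respond to mobile water, so a long, shallow lesion means that water has been lost or immobilised along the outer wood while deeper tissue stays wet. Embolism, gums and dead, drying cells could all produce this. With no fungal effect at all, a cultivar with long vessels could still develop a long, shallow dark strip as air entered the wound. Its sterile-agar controls would then show the same shape, so you already have the comparison that separates the two.

I also wondered whether ellipsoids could misrepresent irregular lesions. A thin streak can stretch a fitted radius, but to create your result the error would have to lengthen and flatten lesions repeatedly in just one cultivar. That would itself usually require a real difference in shape. Unwrapping deals with stem curvature, and separate fits above and below the wound allow for asymmetry, so I would expect errors in the exact dimensions rather than a false pattern. Overlaying a few fits on their masks should be enough.

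The likeliest explanation is a real difference in how that cultivar's wood channels and confines damage. Long or wide vessels, or slower plugging by tyloses and gels, would favour axial movement of both fungus and air. Few radial connections between vessels, or strong phenolic and suberised barriers, would restrict inward spread. Greater length therefore need not mean greater susceptibility, since a shallow lesion may spare more conducting wood.

I would next cut sections matched to the final scans, comparing vessel diameter, grouping, ray structure, occlusions and barrier staining across cultivars, and measure vessel lengths in spare canes. Include the controls to distinguish existing anatomy from responses to infection. Then map the fungus by qPCR or isolation along and beneath the lesion. Fungus reaching the tips would support faster axial colonisation, whereas fungus confined near the wound would point to embolism or a host response running ahead of it.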